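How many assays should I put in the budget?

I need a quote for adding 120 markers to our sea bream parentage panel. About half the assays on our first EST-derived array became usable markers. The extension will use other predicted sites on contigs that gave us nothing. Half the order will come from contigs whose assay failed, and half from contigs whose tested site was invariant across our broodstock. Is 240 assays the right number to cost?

Cost about 290. Failed contigs should roughly repeat your original yield, because failure is probably local to the oligo sites. Invariant contigs should give only about two-thirds of it, because the same misleading reads may underlie their other predictions. Your average yield is therefore (1/2 + 1/3)/2, or about 0.42, and 240 assays would deliver only around 100 markers. Your figure works on average if you replace the invariant contigs with failed or untried ones. These ratios have limited support, so pilot each group and allow a margin.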